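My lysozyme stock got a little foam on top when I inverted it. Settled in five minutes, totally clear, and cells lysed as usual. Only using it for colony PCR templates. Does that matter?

No, that's fine. Protein solutions foam easily, and a clear stock that still lyses cells has plenty of activity for colony PCR. Keep using it, and make fresh only if it turns cloudy or lysis drops off.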